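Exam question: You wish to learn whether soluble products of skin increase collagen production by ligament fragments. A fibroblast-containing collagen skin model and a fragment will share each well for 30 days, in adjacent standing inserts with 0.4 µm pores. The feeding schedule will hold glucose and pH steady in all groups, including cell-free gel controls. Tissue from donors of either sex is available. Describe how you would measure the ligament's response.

Model answer: Competition for nutrients is the obvious concern with two tissues in a well, but the feeding schedule covers it. Less obvious is the assumption that cells capable of migration will remain where they were put for a month. Whenever that fails, the sample becomes a mixture, and the work of one population is booked to another.

Skin fibroblasts reaching the ligament would deposit their own collagen on it. A hydroxyproline assay would then overestimate ligament production, and the excess would wrongly be taken as evidence of soluble signalling.

The measurement must therefore begin with proof of separation. Within about three weeks, fibroblasts from such a model can colonise a neighbouring 0.4 µm insert and coat its contents with matrix. Their route is unknown, and findings elsewhere are mixed, so I would test for this without presuming either outcome.

I would pair male skin cells with female ligament and examine the wells weekly. At harvest I would image each fragment in place, then stain the well floor and both sides of the membranes for nuclei. Before interpreting hydroxyproline, I would test a portion of each fragment, including its outer layer, for Y-chromosome DNA, with skin model and unexposed ligament as controls. I would give the proportion of affected wells and calculate the response with and without them.

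If crossover appeared, I would try hanging inserts, or fresh plates at each feed, and repeat the marker test, since neither remedy is validated.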